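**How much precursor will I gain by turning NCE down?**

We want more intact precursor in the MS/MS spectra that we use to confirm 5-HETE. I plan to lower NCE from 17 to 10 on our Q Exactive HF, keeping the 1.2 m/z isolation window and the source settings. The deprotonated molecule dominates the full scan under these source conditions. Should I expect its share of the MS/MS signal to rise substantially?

**Best answer**

In-source fragmentation would be most people's first suspect, but your full scan shows that plenty of intact ion gets through.

You are, however, counting on the last part of an adjustment working as well as the middle does. An effect can run out before the permitted numbers do, after which asking for less achieves nothing.

Expect little or no gain. Both 17 and 10 fall in the region, below about NCE 18, where mediator spectra on the HF are often practically identical. It may be that the instrument applies no less energy down there, though that's conjecture. An unchanged spectrum wouldn't show that 5-HETE breaks up however gently it is treated.

Run replicates at 10, 18 and 20. If 10 and 18 differ, intermediate values are worth trying. If they agree, let one spectrum represent that interval, and look higher for the edge if 20 agrees too. Then take steps of one or two units just above the edge to find your best balance of precursor and fragments, and don't extend a fitted curve downward to predict extra survival.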